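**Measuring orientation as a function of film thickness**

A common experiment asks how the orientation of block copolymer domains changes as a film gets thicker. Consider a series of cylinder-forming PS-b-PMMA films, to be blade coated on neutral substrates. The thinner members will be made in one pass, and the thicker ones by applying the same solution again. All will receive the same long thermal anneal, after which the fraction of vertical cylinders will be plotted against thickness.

This design confounds thickness with coat number. At 160 nm, PMMA cylinders orient randomly in one coat but vertically in two 80 nm coats, whereas polystyrene cylinders are vertical in one and horizontal in two. Both contrasts survive 20 minutes at 250 °C. My own suspicion is that a faint boundary lets each coat start ordering independently. Wherever the series would switch routes, prepare films both ways at equal measured thickness, anneal them together and compare cross-sections. For the thickness plot itself, hold the number of coats constant along each curve.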